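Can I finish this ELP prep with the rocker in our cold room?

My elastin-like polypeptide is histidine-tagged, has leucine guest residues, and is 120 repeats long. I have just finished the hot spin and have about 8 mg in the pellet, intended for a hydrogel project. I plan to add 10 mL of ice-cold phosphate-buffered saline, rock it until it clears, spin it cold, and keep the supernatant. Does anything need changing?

Best answer: Your plan is fine as written.

Cold resuspension becomes unreliable with short, hydrophobic ELPs, which can remain aggregated far below the temperature where they came out of solution. The typical case is a leucine construct of around 20 repeats, particularly above roughly 0.4 mg/mL. That kind needs minimal warm time and bath sonication on ice, or the cold spin takes out the product. Even 40 repeats can leave some particles behind.

Yours has 120 repeats. Leucine chains of about 80–160 repeats generally redissolve on cooling, and your 0.8 mg/mL is within the concentration range where that is expected. You have no reason to add sonication or extra buffer.

Add your 10 mL, loosen the pellet, and rock it in the cold until it dissolves. Then spin in a prechilled rotor and save the supernatant.

Experience with these polymers is not uniform across labs, so include a little of the cold pellet beside the supernatant on your routine gel. Most of your product should be in the supernatant.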